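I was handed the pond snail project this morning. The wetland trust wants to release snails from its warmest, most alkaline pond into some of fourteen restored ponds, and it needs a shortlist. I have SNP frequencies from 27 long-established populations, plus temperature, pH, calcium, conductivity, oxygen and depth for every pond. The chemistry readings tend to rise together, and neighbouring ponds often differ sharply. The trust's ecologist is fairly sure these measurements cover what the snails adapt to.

I need a geometric genomic offset, and it will only be as good as its effect sizes. My reflex is one latent factor mixed model containing all six variables. But can 27 ponds separate calcium from conductivity and pH? Probably not, and the noisy coefficients could leave me with a worse ranking than plain environmental distance gives.

Since the drivers are probably on my list, I'll fit six models, one per variable. That counts shared effects repeatedly, which should be the smaller error.

I'll scale old and restored ponds identically, choose K from a genetic PCA, and keep all L SNPs passing quality and frequency filters. In LEA, each `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` supplies one column of B. Each pond then scores dᵀBᵀBd/L, where d is its environmental difference from the source, and the lowest scores make the shortlist. I mustn't add up six individual offsets, because I'd lose the cross terms.

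Only simulations support this choice, so I'll drop each population in turn, compare with squared Euclidean distance, and flag ponds whose ranks move.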